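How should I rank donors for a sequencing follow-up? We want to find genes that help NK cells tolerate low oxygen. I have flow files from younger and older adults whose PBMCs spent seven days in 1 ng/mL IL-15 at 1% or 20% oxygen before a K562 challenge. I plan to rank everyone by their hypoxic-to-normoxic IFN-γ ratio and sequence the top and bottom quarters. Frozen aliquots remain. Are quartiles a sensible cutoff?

Your denominator comes from PBMCs that spent seven days at 20% oxygen. NK cells proliferate under those conditions and appear to lose IFN-γ output as they divide, while hypoxic ones hardly cycle. Your most “tolerant” donors could simply have the fastest-dividing controls, and any age difference in proliferation would carry into the sequencing.

Rebuild the ranking before choosing a cutoff. Thaw the aliquots, label them with a division dye, and challenge whole PBMCs on day 3, when hypoxia lowers both IFN-γ and CD107a. Keep the assigned oxygen during the five-hour challenge. Score percent-positive NK cells as (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%), and inspect each arm separately.

The timing has only limited support, so take a few donors from each age group through day 7 as well. If their hypoxic IFN-γ advantage narrows among cells with equal division counts, proliferation is contributing.

Confirm your selected donors with a target-death assay. Substituting your existing CD107a values will not work, because degranulation equalizes after a week while killing remains depressed.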